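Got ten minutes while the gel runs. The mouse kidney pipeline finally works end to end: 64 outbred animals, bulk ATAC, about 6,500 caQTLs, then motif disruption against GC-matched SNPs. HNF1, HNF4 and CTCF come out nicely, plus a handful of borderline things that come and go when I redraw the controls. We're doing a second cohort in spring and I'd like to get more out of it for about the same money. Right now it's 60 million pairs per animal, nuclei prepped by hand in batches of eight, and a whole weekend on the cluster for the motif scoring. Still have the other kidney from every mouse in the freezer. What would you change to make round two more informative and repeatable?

I'd trade depth for more mice and stabilize the motif test before spring. Your main hits are what kidney should give.

1. Stop relying on one control draw. Use all eligible peak SNPs in a logistic regression adjusting for GC, allele frequency, accessibility and summit distance. Also test whether motif score changes predict effect direction.

2. Aim for roughly 100 mice at 30 million pairs, if animal and prep costs allow. First downsample your current reads by half and remap. If the losses are severe, stay nearer 40 million.

3. Score every SNP once against clustered motifs and cache the results. Restricting to peaks and using a fast scanner such as MOODS should eliminate the weekend run.

4. Keep the hand preps, since they work, but randomize batches and include an aliquot of one pulverized reference kidney in each. Rerun six to eight original animals to bridge cohorts.

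5. Add a motif test within each cell type's peaks. Bulk kidney is dominated by proximal tubule, so this may reveal other factors, provided enough of your caQTLs fall in those peaks. Restrict both caQTLs and controls to each set, so its ordinary motif content doesn't look like enrichment, and correct across all motif and set combinations. An age-matched public single-cell ATAC atlas lets you try this now for free. If none fits, use a few spare kidneys for one pooled single-nucleus ATAC run, demultiplexed by genotype. RNA-seq is the better purchase if you want target genes.

Freeze the pipeline and list the borderline motifs and any cell type hits now, test them in cohort two alone, then combine cohorts for discovery.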